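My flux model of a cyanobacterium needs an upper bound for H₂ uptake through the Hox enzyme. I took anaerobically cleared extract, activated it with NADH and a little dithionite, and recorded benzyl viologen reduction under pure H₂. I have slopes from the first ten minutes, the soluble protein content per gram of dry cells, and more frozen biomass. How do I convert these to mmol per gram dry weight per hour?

Check the activity before converting it. Anoxic extract used directly can read about twofold low, and early slopes may capture a lag, making your bound too tight.

Make new extract and desalt 0.5 mL anaerobically on a 5 mL column pre-equilibrated with 25 mL of oxygen-free buffer. Elute in about 2.5 mL, remeasure protein, and set it to 0.5 mg/mL with 2.5 mM fresh reduced glutathione.

Whether this helps alongside NADH, dithionite, or pure H₂ is unknown. Therefore, assay untreated, desalted, and desalted-plus-glutathione aliquots under your conditions for 200 minutes. Include matched blanks without H₂, since your activators can also supply electrons to the dye.

Take the steepest half-hour slope, and note the first half hour and minutes 120–150 to judge stability. Specific activity equals corrected absorbance change per minute × assay mL ÷ (2 × absorbance per mM reduced viologen × mg protein). Multiply this value, in µmol/min/mg, by 0.06 and by mg soluble protein per gram dry weight. Vary the resulting bound in your model, because net dye reduction only approximates cellular capacity.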